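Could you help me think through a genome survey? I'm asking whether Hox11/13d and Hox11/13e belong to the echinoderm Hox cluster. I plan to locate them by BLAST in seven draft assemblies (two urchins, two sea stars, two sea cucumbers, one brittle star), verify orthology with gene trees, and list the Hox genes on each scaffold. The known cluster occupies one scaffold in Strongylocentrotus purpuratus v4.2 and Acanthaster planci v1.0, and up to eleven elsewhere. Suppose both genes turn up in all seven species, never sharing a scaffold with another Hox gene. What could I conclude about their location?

My first worry is that an assembly break could strand a true cluster member on its own scaffold. Where the known cluster is scattered over as many as eleven scaffolds, that is entirely possible, and an isolated gene tells me very little. But I have two assemblies, Strongylocentrotus and Acanthaster, in which the known cluster is in one piece. For Hox11/13d and Hox11/13e to lie inside it, both would have to have dropped out of internal gaps and been assembled elsewhere, independently in an urchin and a sea star. That seems unlikely, especially if their own scaffolds are too long to fit any gap.

Could they instead sit just beyond one end of the cluster? That would require the cluster scaffold to stop near its terminal Hox gene in both species. I can check this with the same data by looking at the flanks of the cluster and of each new gene. Long stretches containing unrelated genes would exclude immediate adjacency and give me a minimum separation. Finding the same non-Hox neighbours in different species would make an assembly accident less plausible still.

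So I would conclude that Hox11/13d and Hox11/13e lie outside the canonical Hox cluster in S. purpuratus and A. planci, with the other five assemblies consistent with this but individually much less informative. Given orthology from the trees, both genes were present in the common ancestor of these four classes, and the simplest reading is that they were already detached by then. I would stop short of placing them on different chromosomes from the cluster, since separate scaffolds can belong to one chromosome, and I would not extend the claim to crinoids, which were not sampled.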